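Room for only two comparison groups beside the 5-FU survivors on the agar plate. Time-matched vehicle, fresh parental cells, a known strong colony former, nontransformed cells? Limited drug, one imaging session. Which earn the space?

I'd give the space to time-matched vehicle and fresh parental cells, assuming your line is known to grow in agar. Neither uses any drug.

- Time-matched vehicle is essential, because it shares the survivors' solvent exposure, serum level, handling and time in culture. Calculate your main result against it.
- Fresh parental cells, kept in full serum, show whether that extra culture shifted the baseline, and they double as your positive control. This matters more if you dose in reduced serum, which may suppress a line's later colony formation even in full-serum agar. Survivors that beat only a suppressed vehicle group may have kept an existing ability rather than gained one.
- The strong colony former should replace fresh parental if your line is weak or untested in agar, or the setup is new. Otherwise, you couldn't interpret an empty plate.
- Nontransformed cells only earn a place if your claim is about transformation itself.

Keep the vehicle flasks subconfluent, wash out the drug and embed all three groups on the same day. About 5,000 viable single cells per well in triplicate is a reasonable start for six-well plates, with numbers scaled down for smaller wells. Check for clumps by eye at plating, since they can pass for colonies later.

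Survivors of 5-FU can exclude trypan blue yet be arrested or slow to restart, so book your imaging session for about day 21, and record size as well as number with one preset cutoff. If you have spare cells, seed a few hundred per group on plastic to distinguish a general loss of clonogenicity from an anchorage-specific effect.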